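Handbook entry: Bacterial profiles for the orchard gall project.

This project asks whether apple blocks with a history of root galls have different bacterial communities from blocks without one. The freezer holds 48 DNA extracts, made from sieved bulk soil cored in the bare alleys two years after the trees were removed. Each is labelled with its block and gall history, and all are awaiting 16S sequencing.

1. Confirm the source material, because it decides the protocol. Extracts of galls or roots are mostly plant DNA, whose organelle rRNA genes can overwhelm a library. These extracts come from bare, sieved soil, so follow the standard workflow without host blockers.

2. Amplify every extract with our usual V4 primers under identical conditions, since changing primers would change the apparent community.

3. Include an extraction blank and a no-template control to reveal reagent contamination.

4. Clean, index and pool the products in equal amounts, so that samples receive similar coverage.

5. Classify the reads and discard stray organelle sequences as usual. Losing these few costs little depth.

6. Inspect rarefaction curves, then compare gall histories at equal depth. Treat blocks as the replicates, because cores within a block are not independent.

7. Reconsider only if gall tissue joins the project. Discriminating V5–V7 primers, size selection and any C3-spacer blockers perform unevenly across labs, so check them on that tissue with a sequenced pilot.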